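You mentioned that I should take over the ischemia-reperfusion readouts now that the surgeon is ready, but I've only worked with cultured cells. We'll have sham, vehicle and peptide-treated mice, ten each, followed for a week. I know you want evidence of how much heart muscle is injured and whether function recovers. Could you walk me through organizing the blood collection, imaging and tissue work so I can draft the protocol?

I'd use troponin at 24 hours for injury, serial echo for recovery, and day-seven histology for scar. Randomize beforehand, blind the analysis, and specify one primary endpoint, exclusions, analgesia and humane endpoints. Practice on a few pilot animals first.

Collect about 75 microliters of saphenous blood at 24 hours, at the same interval after reperfusion for every mouse. Spin at 2,000 g for 10 minutes and freeze plasma at minus 80. Use a mouse cardiac troponin I assay, piloting dilutions because infarct samples can exceed the curve.

Have one trained operator scan at baseline, day one or two, and day seven. Use 1 to 1.5% isoflurane, keeping temperature at 37°C and heart rate around 450 to 550. Calculate ejection fraction from long-axis B-mode images, since M-mode can miss regional damage.

On day seven, arrest hearts in diastole with potassium chloride under deep anesthesia, fix in formalin for 24 to 48 hours, and cut five or six levels from apex to ligature. Stain with Masson's trichrome and report scar as a percentage of left ventricle.

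If acute infarct size is the main claim, add a separate 24-hour cohort for Evans blue and TTC staining, which corrects for area at risk. Ask the surgeon to leave the suture in place for reocclusion, and budget for surgical losses.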